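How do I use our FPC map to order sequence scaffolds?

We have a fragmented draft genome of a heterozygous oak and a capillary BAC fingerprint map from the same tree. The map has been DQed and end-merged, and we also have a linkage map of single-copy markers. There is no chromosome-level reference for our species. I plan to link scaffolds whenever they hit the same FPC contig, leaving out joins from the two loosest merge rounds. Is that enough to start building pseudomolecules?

Check the contigs first, because a chimeric one will link unrelated scaffolds. Dropping loose merges does nothing about false joins from the original stringent assembly. These can share so many bands that the DQer, which just reruns contigs at tighter cutoffs, leaves them standing with their questionable (Q) clones. Even surviving 1e-60 is little reassurance.

Export the contig table, compute Q clones over total clones, and sort downward. Hold back anything above about 20%, ignoring tiny contigs with one Q, along with anything whose markers disagree.

Next, test your mapped markers on several clones from each part of those contigs. If two linkage groups each claim at least two clones, separate the parts, manually if a stricter rebuild fails. Watch for distant clusters within a linkage group too. For a single odd clone, remove it or fix its assignment. Use each piece for scaffolding once it maps to one region, and never break a contig merely for being Q-rich.

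Labs report mixed success with this screen, so test random low-Q contigs and some retained merges as well. If they are wrong about as often, broaden your checks before scaffolding.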